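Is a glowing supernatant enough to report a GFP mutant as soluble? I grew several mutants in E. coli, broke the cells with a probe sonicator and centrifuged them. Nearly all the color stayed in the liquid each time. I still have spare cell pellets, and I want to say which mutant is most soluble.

**Best answer:** No. Aggregated GFP can still glow, and sonication can scatter it into the supernatant. Skip the sonicator and rock your spare pellets in B-PER detergent (4 mL per gram) for 15 minutes at room temperature. Spin above 20,000 × g for 10 minutes, then resuspend the pellet to the supernatant's volume. Rank by background-subtracted fluorescence, supernatant/(supernatant + pellet). This advice comes from experience, and labs report mixed results, so try both lysis methods on split cultures. If mEGFP extracts fully both ways but a mutant needs sonication, suspect aggregation.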